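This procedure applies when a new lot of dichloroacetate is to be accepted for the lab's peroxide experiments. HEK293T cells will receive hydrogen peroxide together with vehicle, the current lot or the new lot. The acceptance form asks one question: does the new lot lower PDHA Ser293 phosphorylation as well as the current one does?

1. Confirm the endpoint. Inferring pyruvate dehydrogenase activity would require checking it directly, because peroxide can inhibit the enzyme through DLAT oxidation despite falling phosphorylation, with results varying by lab. This form concerns phosphorylation itself, so a blot suffices.
2. Match peroxide exposure across dishes, since peroxide alone can weaken the band.
3. Harvest with phosphatase inhibitors to preserve the signal, and normalize phospho-Ser293 to total PDHA to correct for abundance.
4. Accept the new lot if both lots reduce the ratio comparably against vehicle.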